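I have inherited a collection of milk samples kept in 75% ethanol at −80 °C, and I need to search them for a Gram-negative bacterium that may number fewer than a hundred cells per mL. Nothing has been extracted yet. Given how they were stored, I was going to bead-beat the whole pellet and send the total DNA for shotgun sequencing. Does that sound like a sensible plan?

I would remove host DNA first. Otherwise, expect it to take over 95% of your reads, possibly hiding the organism altogether. Your storage conditions are no reason to reject selective lysis, as detection at tens of cells per mL can remain possible.

For each extraction, mix the thawed sample and centrifuge 4 mL at 16,000 × g. Carefully discard all the liquid and resuspend in 200 µL of PBS. Carry out HostZERO depletion, and only then bead-beat in a precooled mill at 50 Hz for 3 minutes. Purified extracts below 2 ng/µL go into TruSeq Nano at a fixed 50 µL. Find candidate reads with Kraken2 and confirm them by BLAST.

Ethanol tolerance is known for just one organism with this kit. Before committing the collection, run a few samples both ways, alongside unspiked milk and milk spiked before preservation. Continue if depletion lifts target reads per million clearly above both the undepleted result and background. Include blanks for both kits, since reagent contamination can look like enriched Pseudomonadaceae.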